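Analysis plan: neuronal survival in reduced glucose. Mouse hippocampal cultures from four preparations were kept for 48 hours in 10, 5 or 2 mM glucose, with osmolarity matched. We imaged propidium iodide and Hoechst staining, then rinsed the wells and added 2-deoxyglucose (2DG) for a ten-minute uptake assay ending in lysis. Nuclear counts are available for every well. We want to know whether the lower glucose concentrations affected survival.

We will divide propidium iodide-positive nuclei by Hoechst-positive nuclei and compare each lower concentration with 10 mM, treating preparations as replicates.

Extra care would be needed if neurons spent the two days with 2DG. Glucose that suffices alone can then become inadequate, and death can rise as both sugars are lowered, even at a constant ratio. Here, however, the images were taken before any 2DG was added, so competition cannot have affected the counts. The ordinary comparison answers the question, and no titration of mixtures is needed.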